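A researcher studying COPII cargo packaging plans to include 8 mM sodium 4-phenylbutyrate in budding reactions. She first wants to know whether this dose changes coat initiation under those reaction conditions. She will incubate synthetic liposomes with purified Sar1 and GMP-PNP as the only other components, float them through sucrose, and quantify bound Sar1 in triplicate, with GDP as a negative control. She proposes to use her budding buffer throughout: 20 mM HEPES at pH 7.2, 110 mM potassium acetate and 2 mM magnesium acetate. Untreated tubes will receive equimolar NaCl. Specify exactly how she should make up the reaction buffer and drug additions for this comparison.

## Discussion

Can Sar1 load nucleotide in this buffer without Sec12? That is my first concern, because magnesium slows GDP release from small GTPases. Some loading protocols therefore use EDTA. But Sar1 exchanges nucleotide spontaneously in the presence of suitable liposomes, and recruitment with GMP-PNP in magnesium acetate buffers is routine. Lowering magnesium would also change the conditions she wants to test.

Could the drug remove the magnesium? I doubt it. Phenylbutyrate has one carboxylate and binds magnesium weakly. It adds little to the 110 mM acetate already present. Could it shift the pH? Its pKa is below 5, so the sodium salt should barely disturb 20 mM HEPES. Equimolar NaCl matches the added sodium and ionic strength.

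What about the membrane? Phenylbutyrate is amphiphilic and might change how the Sar1 helix inserts. That would be a real effect of this dose, which is what she wants to detect. I would not expect 8 mM to dissolve the liposomes. The GDP tubes will reveal binding that does not depend on activation.

I am fairly confident that she can go ahead with her buffer unchanged. She should make a twofold stock of 40 mM HEPES, adjusted to pH 7.2 with KOH, 220 mM potassium acetate and 4 mM magnesium acetate. She should dissolve sodium 4-phenylbutyrate in water at 200 mM, or 37.2 mg/mL, and prepare 200 mM NaCl alongside it. Each 100 microlitre reaction gets 50 microlitres of buffer stock and 4 microlitres of drug or NaCl. Liposomes, Sar1, nucleotide at 0.1 mM and water make up the rest, with Sar1 added last. She should run GMP-PNP and GDP in both arms in triplicate. The sucrose layers should contain the same final buffer and the matching 8 mM addition, so that a reversible effect does not wash out during flotation.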